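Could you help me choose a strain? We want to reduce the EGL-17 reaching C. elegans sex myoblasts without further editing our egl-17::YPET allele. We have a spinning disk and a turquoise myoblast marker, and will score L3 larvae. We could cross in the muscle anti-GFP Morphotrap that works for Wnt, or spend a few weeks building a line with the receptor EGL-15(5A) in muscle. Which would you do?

The quicker option assumes that a capture reagent will carry over between proteins because they wear compatible tags. That can fail, and when nothing is removed, an unchanged animal is easily taken as proof that the protein needn't spread. Your ligand is a known example. Muscle Morphotrap collects no visible EGL-17::YPET and leaves migration normal, and nobody knows why. You would risk calling dispersal unnecessary without having disturbed it.

Build the receptor line. Insert a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour and cross it to your strain. The isoform matters, since 5B serves the other FGF, LET-756.

Before scoring, confirm that ligand appears on muscles near the source only when the sink is present. Capture is established with mNeonGreen and should hold for YPET, but needs checking. Expect only about half the myoblasts to be misplaced, mostly too far posterior. To show depletion, compare ligand within correctly positioned cells in sink and control larvae at matched stages, because distance from the source also affects uptake.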